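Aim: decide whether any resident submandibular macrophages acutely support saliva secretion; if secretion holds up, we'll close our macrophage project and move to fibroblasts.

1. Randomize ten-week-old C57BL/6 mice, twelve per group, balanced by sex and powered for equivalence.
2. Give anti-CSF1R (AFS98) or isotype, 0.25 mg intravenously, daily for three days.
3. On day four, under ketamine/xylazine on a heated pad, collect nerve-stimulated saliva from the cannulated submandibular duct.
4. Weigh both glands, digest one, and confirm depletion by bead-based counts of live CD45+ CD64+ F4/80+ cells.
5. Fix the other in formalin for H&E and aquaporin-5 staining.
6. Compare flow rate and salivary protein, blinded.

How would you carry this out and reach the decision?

Closing the project would rest on a negative result, so we need to know what could still be working on day four. Each dose puts 0.25 mg into roughly a milliliter of plasma, giving micromolar antibody, so supply is unlikely to be limiting. But AFS98 mainly withdraws a survival signal, and cells disappear only as fast as their dependence on it dictates. Three days may remove the most dependent macrophages while sparing slower responders and any sustained by another factor, such as GM-CSF. Results in this gland are mixed, with the same subset relatively spared in one lab and markedly depleted in another.

Would our counts warn us? Suppose, roughly, that a resistant subset makes up a tenth of the macrophages and we remove 95 percent of the rest. We would record about 85 percent depletion with that subset untouched. If it stains weakly for F4/80 or CD64, it might not enter our gate at all. A small population beside acini or ducts could plausibly sustain secretion, and our question is whether any macrophages do so. Neither H&E nor aquaporin-5 staining would identify those survivors.

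The secretion measurement worries me less. Xylazine can dampen salivation, but both groups receive it and we drive the nerve directly. Cannulation excludes saliva from other glands, while gland weights and histology should reveal major swelling or damage.

I would run the experiment with two changes. First, we count macrophages by subset, widening the gate to include weakly staining cells and adding CD11c, MHCII and CD11b. Second, if secretion holds up while a subset persists, we remove that subset by a verified method independent of CSF1R blockade before moving to fibroblasts. Reduced secretion would justify continuing, and equivalent secretion with every subset well depleted would justify stopping. I can't say whether survivors support secretion, but I am fairly confident that the total count alone risks closing the project prematurely.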